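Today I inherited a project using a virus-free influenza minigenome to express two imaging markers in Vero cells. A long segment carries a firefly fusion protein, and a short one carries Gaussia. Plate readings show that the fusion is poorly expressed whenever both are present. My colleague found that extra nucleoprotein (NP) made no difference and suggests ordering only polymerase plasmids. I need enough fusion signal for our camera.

I should order NP too, since its being sufficient now says little about higher polymerase doses. Polymerase alone might dim my long construct further while making the normalised ratio look healthier. I will compare unchanged doses, more NP, more polymerase and proportionally more of both, keeping DNA totals equal and expressing the markers apart and together. Dividing fusion/Gaussia together by fusion/Gaussia apart tells me about competition. The camera needs photons, however, so success means higher raw fusion signal with both markers present. I expect that from the joint increase, but the precedent is slim, so I will replicate it.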